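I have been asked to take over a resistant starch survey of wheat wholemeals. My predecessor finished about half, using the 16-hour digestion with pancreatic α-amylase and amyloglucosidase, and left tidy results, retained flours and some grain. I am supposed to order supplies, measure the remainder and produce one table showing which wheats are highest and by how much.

My first instinct is to append my numbers to the existing ones once the controls pass. But fresh supplies may mean another α-amylase lot, and that alone can double a wholemeal value with hardly any change in kit controls or purified starch. Matching the labelled activity won't protect me. I could end up ranking wheats by which bottle digested them.

So I'll look up the old enzyme's lot number, record mine and set aside enough for the entire survey. Anything with an unknown lot can't go straight into the table. I'll run identically milled flours together, with three or more biological replicates, and express results per dry weight. Each run gets kit controls plus stored aliquots of a normal and a high-amylose wholemeal.

If any old enzyme remains, I'll test both lots on the same flours over several runs, changing nothing else. For each flour and run I'll take d = ln(new/old). That flour's factor is exp(mean d), with confidence limits exp(mean d ± t × SE), where SE is the standard error across runs. One correction is defensible only if the factors agree across flours. If they don't, or the old bottle is empty, I'll reassay the retained flours with mine.

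The question of "how much" needs more care. The shift varies by flour, so it needn't cancel in a ratio, even between neighbouring tubes. I must repeat any fold comparison with a second lot. Where the answers differ, I'll show both and conclude only what they share.

To explore a disagreement, I'll purify starch from the same grain and try both lots on it. If only the wholemeal shifts, that implicates the flour matrix, though the mechanism is unproven and starch values can't stand in for flour values.

The evidence behind all this is narrow. My lots may agree, and if they don't, these checks won't identify the accurate one.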